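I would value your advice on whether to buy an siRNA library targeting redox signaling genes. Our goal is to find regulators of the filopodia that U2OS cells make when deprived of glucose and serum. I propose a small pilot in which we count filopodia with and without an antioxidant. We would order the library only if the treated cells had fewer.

Your counts will come from a response driven by H₂O₂, but they will also reflect which antioxidant you pick. Propyl gallate at 20 µM drives filopodia number higher in starved U2OS cells, so a pilot using it would talk you out of a relevant library.

Build the pilot around two hours of starvation with or without 60 µg/mL catalase, which strongly suppresses the response. In parallel, reproduce the response by giving fed cells 0.2 mM H₂O₂ for two hours. Plan on buying the library, and use these treatments as your screening controls.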